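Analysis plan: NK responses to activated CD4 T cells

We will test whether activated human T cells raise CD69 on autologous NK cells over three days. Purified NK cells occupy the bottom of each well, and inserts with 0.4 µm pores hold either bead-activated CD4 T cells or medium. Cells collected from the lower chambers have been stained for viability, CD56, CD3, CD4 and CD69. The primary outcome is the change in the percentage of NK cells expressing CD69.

The 0.4 µm membrane determines the gating strategy, because it lets secreted factors through while keeping the two cell populations apart. When NK cells and activated T cells can touch, NK cells may gain CD3 and show low CD4 staining. Excluding those markers then removes true NK cells, and identification should rest on a tracking dye applied before mixing. The inserts prevent that contact, so we will use conventional gating.

1. We will remove debris, doublets and dead cells from every file.
2. We will define NK cells as CD56-positive, CD3-negative and CD4-negative, with identical boundaries for both conditions within a donor.
3. We will apply one CD69 threshold to each donor's samples and average replicate wells.
4. We will subtract the value for medium inserts from the value for T cell inserts, treating the donor as the unit of analysis.
5. We will report the individual differences, their mean and its confidence interval.

Any change will be interpreted as a response to factors that cross the membrane.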